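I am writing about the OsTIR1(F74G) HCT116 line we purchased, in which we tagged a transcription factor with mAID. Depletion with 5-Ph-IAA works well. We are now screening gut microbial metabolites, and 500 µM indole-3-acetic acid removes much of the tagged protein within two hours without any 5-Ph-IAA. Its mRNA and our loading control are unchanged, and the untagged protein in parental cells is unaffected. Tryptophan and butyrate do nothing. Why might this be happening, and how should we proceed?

Your metabolite is almost certainly activating the degron directly. Indole-3-acetic acid is auxin, the natural TIR1 ligand. F74G greatly reduces sensitivity to it, but 500 µM, the standard dose for the original AID system, can still drive degradation.

To confirm, run a 1 to 500 µM titration for two hours, with 1 µM 5-Ph-IAA as the positive control. Loss should disappear in mAID-tagged cells lacking OsTIR1, and an unrelated mAID protein should also degrade in your OsTIR1 background. Rescue by 1 µM MLN4924 would support cullin dependence.

Treat this hit as a system artifact, and counterscreen other indoles, aromatic acids and bacterial supernatants against the untagged protein. To study auxin's own effects alongside depletion, use dTAG instead.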